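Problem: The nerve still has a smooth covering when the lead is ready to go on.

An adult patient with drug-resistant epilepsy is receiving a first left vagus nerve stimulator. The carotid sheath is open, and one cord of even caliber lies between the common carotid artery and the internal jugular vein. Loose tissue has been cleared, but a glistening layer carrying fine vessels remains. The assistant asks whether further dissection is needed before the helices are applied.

Assessment: That layer is the epineurium, and it should stay.

Opening it has a place in rhesus macaques, whose cervical sympathetic trunk commonly travels beside the vagus and can fuse with it. An apparently single nerve may then be two, and stimulating both can produce tachycardia. This patient is human, however. The human trunk normally lies behind the carotid sheath, apart from the cord you have exposed, and the findings described are ordinary. Cutting into the covering would risk fascicular injury and vocal cord weakness for no benefit.

Action: Continue with the standard implantation.

1. Confirm that the cord is the vagus from its size and its course deep between the artery and vein.
2. Bluntly mobilize about 3 cm. Lift it gently with vessel loops, keep it moist, and preserve the surface vessels.
3. Choose the helix size that fits closely without constricting the nerve.
4. Wrap the two contacts and the anchor around the intact epineurium, in the orientation the manufacturer specifies. Check that each coil is fully seated, with no loose tissue caught beneath it.
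5. Form the strain relief and secure it with the supplied tie-downs, so that turning the head will not pull on the nerve.
6. Connect the tunneled lead to the generator, alert the anesthetist, and run the device diagnostics while watching the ECG. Stop stimulation if marked bradycardia occurs.
7. Compare impedance with the manufacturer's limits. If it is high, check the connector pin and coil contact, irrigate if the nerve is dry, and repeat the test.
8. Once diagnostics pass and the field is free of bleeding, close and arrange routine programming.

An unchanged pulse during the test is common and does not call for more current or more dissection.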